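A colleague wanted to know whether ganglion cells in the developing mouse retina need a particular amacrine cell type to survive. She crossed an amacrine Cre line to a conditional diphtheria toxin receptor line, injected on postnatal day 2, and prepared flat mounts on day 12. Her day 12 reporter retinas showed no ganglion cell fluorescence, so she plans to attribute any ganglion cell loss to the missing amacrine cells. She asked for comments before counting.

Her reporter check comes ten days too late. Fluorescence can fade although the DNA stays recombined, and ganglion cells carrying only a little receptor at injection could have been killed directly.

She should examine reporter retinas on day 2 and regard even dim ganglion cells as possible targets. She should also collect treated retinas every day until day 12 and stain for dying cells and gathering microglia. Unintended death can peak five or six days after dosing and then disappear. That timing comes from one brain driver, so she must establish it in retina.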